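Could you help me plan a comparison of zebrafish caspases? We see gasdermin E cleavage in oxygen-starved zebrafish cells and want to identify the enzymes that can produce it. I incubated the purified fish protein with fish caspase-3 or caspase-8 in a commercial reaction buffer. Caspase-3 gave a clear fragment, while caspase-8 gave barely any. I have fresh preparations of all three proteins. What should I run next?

Compare both enzymes across pH before ranking them. Oxygen-starved cells can acidify, so a commercial buffer may miss an activity that matters in your cultures. With the mammalian proteins, weak cleavage of gasdermin E by caspase-8 improves markedly at pH 6.5. The cut falls at the caspase-3 site, Asp270, and acidified cells appear to manage without caspase-3. Support for this is limited, and fish proteins may behave differently.

1. Make caspase buffer containing 25 mM MES and 25 mM HEPES. Set portions to pH 7.4, 7.0 and 6.5 at your assay temperature.
2. In each, incubate 2 µM substrate alone or with 100 nM of either caspase. Sample at 0, 30 and 120 minutes, and compare the fractions cleaved.
3. At pH 6.5, confirm that cleavage disappears with a caspase inhibitor or mutation of the corresponding fish aspartate.
4. Run a known substrate at both extremes to see whether overall enzyme activity changes.

Then measure intracellular pH during oxygen starvation and rank the enzymes at that value. Deplete them individually to learn which one the cells use.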